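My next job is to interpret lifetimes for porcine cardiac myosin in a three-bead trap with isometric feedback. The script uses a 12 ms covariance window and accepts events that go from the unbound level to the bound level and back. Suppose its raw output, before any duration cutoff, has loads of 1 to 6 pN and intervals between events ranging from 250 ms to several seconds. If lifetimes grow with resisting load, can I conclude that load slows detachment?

What would make me distrust these lifetimes? Under feedback, covariance can climb for a few milliseconds during an apparent attachment, and even a detector that demands a full return to the unbound level can call that a release. This has been seen in passing with human β-cardiac heavy meromyosin. If the motor is still bound, one event becomes two with a tiny gap between them. With my window, I would want to inspect force in any gap under 24 ms.

The shortest interval here is 250 ms, about ten times that limit. It also comes from the raw output, so no discarded fragments are hiding shorter gaps. Nothing in this list has been divided by a brief rise, and there is nothing to join.

I'll keep the single detection pass and remove events under 24 ms. For each remaining event, I'll average motor-bead force, leaving out 2 ms at either end, and subtract the baseline 4 ms after release, once I've confirmed that force has relaxed by then. If the fitted rate falls as resisting force grows, I'll conclude that load slows detachment.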